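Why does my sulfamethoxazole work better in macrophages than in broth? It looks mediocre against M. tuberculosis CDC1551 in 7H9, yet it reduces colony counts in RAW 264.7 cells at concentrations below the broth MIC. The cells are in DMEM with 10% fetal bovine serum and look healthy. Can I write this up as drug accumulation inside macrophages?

The telling detail is CDC1551, whose methionine synthase MetH is defective. Vitamin B12, present in serum but missing from 7H9, represses its backup, MetE. That apparently strands folate as methylfolate and sharply increases sulfonamide susceptibility without any drug accumulation.

To check, measure MICs without B12, with B12 (titrating from 1 µM), and with B12 plus 1 mM methionine, alongside MetH-intact H37Rv. Drug-free wells must grow in each condition. A large drop only in CDC1551 that persists with methionine supports this explanation. Test H37Rv in macrophages before claiming anything broader.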